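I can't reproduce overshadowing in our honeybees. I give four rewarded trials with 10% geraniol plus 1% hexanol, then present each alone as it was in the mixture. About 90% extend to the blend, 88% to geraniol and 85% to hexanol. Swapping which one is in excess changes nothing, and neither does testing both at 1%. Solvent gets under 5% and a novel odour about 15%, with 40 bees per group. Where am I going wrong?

Most likely you're at ceiling, since even at 1% a weakly learnt component can trigger extension. Your solvent and novel odour results argue against contamination or indiscriminate responding.

1. Keep your training, but test both components at 0.1%, going lower if both still match the blend. Check that separate bees can learn and discriminate them at that dilution, so poor detection isn't mistaken for poor learning.
2. Add groups trained on each component alone, at its mixture concentration, and tested identically. Overshadowing means a lower response after blend training than after training alone, so comparing geraniol with hexanol can't establish it.
3. If responses stay high, cut to one or two trials, aiming for 60 to 70% in those controls, or drop hexanol in the blend to 0.1% or 0.01%, checking it's still learnable alone. It's much more volatile than geraniol, so liquid ratios mislead.

Test unrewarded, weakest dilution first, randomising odour order. If blend and control groups still match below ceiling, try another pair, as overshadowing depends on odour identity.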